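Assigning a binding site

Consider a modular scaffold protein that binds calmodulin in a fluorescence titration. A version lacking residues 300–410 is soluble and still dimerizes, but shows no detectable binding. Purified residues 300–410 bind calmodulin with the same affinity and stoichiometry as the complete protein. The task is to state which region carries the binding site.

A large deletion can mislead when it disables an activity housed in neighboring sequence. When loss of activity is the only evidence, small deletions across the interval and its flanks, together with fragment tests, are needed to locate it. Here, however, the removed piece reproduces the full binding with no neighboring sequence present. It cannot merely be positioning a site elsewhere in the scaffold. The ordinary reading is therefore correct. Report that residues 300–410 are necessary and sufficient for calmodulin binding in this assay, and present the three titrations together.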